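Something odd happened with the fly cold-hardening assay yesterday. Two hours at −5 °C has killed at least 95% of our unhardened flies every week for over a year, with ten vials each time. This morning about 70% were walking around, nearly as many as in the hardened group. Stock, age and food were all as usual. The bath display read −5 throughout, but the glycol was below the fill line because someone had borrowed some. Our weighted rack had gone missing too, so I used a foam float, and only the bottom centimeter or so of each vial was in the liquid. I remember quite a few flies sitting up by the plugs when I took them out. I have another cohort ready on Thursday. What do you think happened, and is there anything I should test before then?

Your flies almost certainly never reached −5 °C. With only the bottom centimeter immersed, the upper part of each vial stayed much warmer, and the flies by the plugs sat out the exposure there. At −5 they should have been in chill coma on the bottom within minutes. The display only reports the liquid at the sensor, and nothing here suggests the stock has changed.

One dry run before Thursday is enough:

- Refill the bath with the correct glycol mixture, and check that it circulates.
- Replace the rack or weight another, so that the whole space available to the flies is below the liquid. Push the plugs down below that level, keeping the rims above it.
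- Put a thermocouple in an empty vial, just under the plug, and confirm that it reaches −5, noting how long it takes. A second vial on the foam float will show you what happened yesterday.

If you have spare unhardened flies, add a vial or two for the full two hours and score them the next morning. Should they survive a verified −5, check whether their incubator has been running cool and acclimating them.

Exclude yesterday's run, including the hardened group, as an exposure failure. Then run Thursday as usual, with the probe vial in the rack.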